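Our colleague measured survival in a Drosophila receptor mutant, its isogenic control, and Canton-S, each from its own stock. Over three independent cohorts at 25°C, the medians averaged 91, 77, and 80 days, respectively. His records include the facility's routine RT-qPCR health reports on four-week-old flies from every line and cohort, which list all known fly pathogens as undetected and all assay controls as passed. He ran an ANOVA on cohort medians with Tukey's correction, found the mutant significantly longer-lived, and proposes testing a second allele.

Reading a gap between isogenic stocks as a genetic effect is the normal practice, but it can fail because matching chromosomes does not match infections. Nora virus can circulate unseen in a control's bottles and shorten its life, leaving a mutant of ordinary longevity looking exceptional. Had these lines been untested, with a control median in the fifties, this review would ask for screening and, if positive, egg bleaching and a fresh experiment.

The health reports already answer the question. They cover the controls as well as the mutant, use flies old enough for Nora to be readily detected, and come from the very cohorts that were scored. The assay controls show that the negatives are meaningful. In addition, both reference strains fall within the 70–90 days that healthy wild types can reach, and the mutant outlives them both.

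His analysis therefore stands, and the stocks need no treatment. Using cohorts as replicates also avoids mistaking vial differences for genotype differences. He should report the 14-day advantage and test the second allele as proposed.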